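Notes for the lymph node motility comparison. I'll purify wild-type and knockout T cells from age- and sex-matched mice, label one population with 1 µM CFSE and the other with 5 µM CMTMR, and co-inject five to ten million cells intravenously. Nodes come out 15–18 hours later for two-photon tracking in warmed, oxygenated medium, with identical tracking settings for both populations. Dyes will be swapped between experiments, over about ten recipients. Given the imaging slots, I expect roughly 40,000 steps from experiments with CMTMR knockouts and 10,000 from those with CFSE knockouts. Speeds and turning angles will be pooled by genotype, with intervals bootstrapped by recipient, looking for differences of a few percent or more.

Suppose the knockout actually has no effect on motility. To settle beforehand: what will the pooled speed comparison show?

The pooled comparison is liable to show a false genotype difference, most likely with the knockouts appearing slower. It will be centred on zero only if the two labels have essentially the same effect on measured speed.

The swap is unbalanced. Knockout steps will be 80% CMTMR, whereas the co-injected wild-type steps will be roughly 80% CFSE. Pooling therefore leaves about 60% of any dye difference in the genotype comparison. Labelling can reduce T cell motility, and 5 µM CMTMR is the likelier of these two treatments to do so. If it slowed cells by an illustrative 5–10%, the knockouts would look about 3–6% slower, which is just the size of effect I am looking for. The actual size and direction must come from the data.

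Sharing a node and tracking settings does not equalize the dyes. Bootstrapping by recipient will not remove the bias either, because the resamples inherit the imbalance, so the interval could exclude zero.

I will instead calculate the knockout-to-wild-type log speed ratio within each recipient, average within each dye orientation, and weight the two orientations equally, bootstrapping recipients within each. Half the difference between the orientation means estimates the dye effect. Turning angles will get the same balancing, and I will even out the imaging slots if possible. Analysed this way, a knockout with no effect should give a difference near zero.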